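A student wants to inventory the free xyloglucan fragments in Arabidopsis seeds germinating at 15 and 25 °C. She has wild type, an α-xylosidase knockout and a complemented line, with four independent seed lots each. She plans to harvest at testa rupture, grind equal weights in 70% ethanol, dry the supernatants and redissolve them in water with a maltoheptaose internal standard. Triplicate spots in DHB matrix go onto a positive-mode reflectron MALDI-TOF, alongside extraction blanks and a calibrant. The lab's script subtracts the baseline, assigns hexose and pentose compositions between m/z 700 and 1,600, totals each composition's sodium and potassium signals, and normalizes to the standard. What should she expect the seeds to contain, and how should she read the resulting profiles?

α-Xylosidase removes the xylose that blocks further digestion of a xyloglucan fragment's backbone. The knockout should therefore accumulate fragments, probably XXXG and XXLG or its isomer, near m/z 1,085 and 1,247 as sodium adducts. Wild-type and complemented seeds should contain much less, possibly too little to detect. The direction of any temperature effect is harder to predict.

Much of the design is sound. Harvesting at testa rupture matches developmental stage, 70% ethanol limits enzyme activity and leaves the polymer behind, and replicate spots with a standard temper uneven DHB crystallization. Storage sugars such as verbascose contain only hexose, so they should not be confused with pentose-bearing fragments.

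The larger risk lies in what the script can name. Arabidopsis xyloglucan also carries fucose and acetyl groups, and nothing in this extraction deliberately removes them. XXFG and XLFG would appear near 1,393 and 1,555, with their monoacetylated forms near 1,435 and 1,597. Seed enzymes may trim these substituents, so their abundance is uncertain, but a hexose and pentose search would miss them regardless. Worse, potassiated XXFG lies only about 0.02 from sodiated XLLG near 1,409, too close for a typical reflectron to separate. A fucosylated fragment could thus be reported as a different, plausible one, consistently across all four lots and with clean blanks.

The same doubt applies to the simpler fragments: how would she know that 1,101 is really XXXG with potassium? Adding an oxygen to sodiated XXXG gives practically the same mass. This might seem a remote possibility, and only a small amount of experimental evidence suggests otherwise, since no general principle predicts it. During germination, α-xylosidase mutant seeds tend to build up oxidized fragments, which may even give stronger signals than the unmodified ones. Their share under her conditions is uncertain, but the totals could badly overstate ordinary XXXG.

I would have her acquire the spectra as planned and list the peaks individually, allowing for fucosylated, acetylated and oxidized compositions. Before interpreting them, she should check a pooled knockout extract by negative-mode LC-MS/MS, where deprotonation removes the metal ambiguity, searching for each expected ion and a partner 15.995 higher. Until then, the profiles can show that xyloglucan-like fragments accumulate, but 1,101, 1,263 and 1,409 must stay unassigned and outside any adduct total.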